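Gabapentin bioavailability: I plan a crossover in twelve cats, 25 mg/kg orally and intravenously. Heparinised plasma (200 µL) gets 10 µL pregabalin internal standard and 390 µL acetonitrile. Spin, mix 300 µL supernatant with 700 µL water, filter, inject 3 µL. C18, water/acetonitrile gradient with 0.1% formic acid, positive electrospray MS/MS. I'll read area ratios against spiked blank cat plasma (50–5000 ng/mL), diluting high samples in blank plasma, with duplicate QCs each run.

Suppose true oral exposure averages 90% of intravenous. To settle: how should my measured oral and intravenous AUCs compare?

Let's imagine our bioavailability comes out wrong although every QC passed. What could those QCs miss? They are made in blank plasma, so they cannot show whether a particular cat's plasma suppresses gabapentin differently from pregabalin. But we divide each cat's oral AUC by its own intravenous AUC. If that cat reads 20% low, we get 72/80, which is still 90%. To push 90% to 100%, we need an 11% bias that follows the dosing route. With plasma diluted tenfold overall, only 3 µL injected and a close analogue as internal standard, that is unlikely, especially as gabapentin needs no ion-suppressing solubiliser for injection.

Next we look at dilution, which in-range QCs also miss. We expect peaks of roughly tens of µg/mL, so most of both AUCs will come from diluted samples. A shared error largely cancels, and diluting in blank plasma makes samples more like the calibrators. An error confined to the highest intravenous samples would affect only part of that area, and a dilution QC would check it cheaply.

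So, with adequate washout and sampling of the early intravenous curve, we should measure oral AUCs averaging about 90% of intravenous, with individual cats scattered around that.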